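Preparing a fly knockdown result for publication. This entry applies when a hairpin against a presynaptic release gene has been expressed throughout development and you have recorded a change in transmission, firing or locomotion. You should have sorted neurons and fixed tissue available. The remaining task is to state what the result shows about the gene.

Days of knockdown give the target's partners time to decline, sometimes nearly as far as if targeted themselves. Target and off-target checks miss this.

1. Assay every partner that could explain the phenotype. For Rbp, prioritize unc-13, whose mRNA may halve, followed by cac and Rim.
2. For firing or behavior, add Shaker, Shab, Hk, qvr and SKIP, because excitability may compensate. Include para to detect a general decline.
3. Match driver, transgenes and insertion site, preferably using a non-targeting hairpin. Measure reporter and Dicer-2 transcripts, since they can vary independently.
4. Knock down the main partner separately to benchmark its loss.
5. Compute E^(control Ct − knockdown Ct), where E is amplification per cycle. Divide by the reference genes' geometric mean for that quantity to correct for input.
6. Declare preservation only when confidence intervals exclude meaningful loss, because nonsignificance proves little. Verify decreases by staining within Brp puncta.
7. Report partner loss as a combined perturbation. Use an independent hairpin to test specificity and partner restoration to test contribution.

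The supporting evidence covers one neuron class without rescue, so test your own cells.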